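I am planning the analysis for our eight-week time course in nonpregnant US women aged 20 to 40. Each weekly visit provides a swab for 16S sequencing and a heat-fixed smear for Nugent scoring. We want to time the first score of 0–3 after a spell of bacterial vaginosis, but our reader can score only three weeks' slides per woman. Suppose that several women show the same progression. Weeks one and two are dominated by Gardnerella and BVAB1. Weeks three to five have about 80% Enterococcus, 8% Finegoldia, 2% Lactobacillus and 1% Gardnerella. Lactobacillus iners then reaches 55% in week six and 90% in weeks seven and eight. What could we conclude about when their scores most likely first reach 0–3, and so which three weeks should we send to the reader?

Must the score wait for Lactobacillus to dominate in week six? No, because Nugent scoring counts shapes per field. It adds 0–4 points for scarce lactobacilli, 0–4 for Gardnerella-like rods and 0–2 for curved rods. Enterococcus and Finegoldia are Gram-positive cocci and earn no points.

What would weeks three to five score? With no lactobacilli and no other scored rods, the total would be 4, but 2% of a crowded field is not none. Assuming that reads roughly track cells, 300 bacteria per field gives six lactobacilli and three Gardnerella, scoring 1 + 2 = 3. At 1,000 per field, twenty and ten score 1 + 3 = 4. At 70, the counts of 1.4 and 0.7 score 2 + 1 = 3. Density changes the category, so these sums show only that the slides should lie near the boundary.

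What might tip them? Enterococci are often elongated and occur in pairs or chains, so a reader could count some as short lactobacilli. At 80/2 = 40 times the Lactobacillus abundance, even a few would lower the score. Conversely, the unassigned 9% might include scored rods, and L. iners can stain ambiguously.

Could recovery come earlier or much later? Weeks one and two should score high, with Gardnerella abundant and BVAB1 resembling curved rods. By week seven a low score is likely. The large fall should come in week three, so reading only weeks five to seven risks missing the first crossing.

Where do I come down? Week three is my best estimate, with only about even confidence, and week six is the main alternative. I would send weeks three, four and five. If all exceed 3, the crossing is after week five, probably in week six, although that and the initial vaginosis would be inferred from sequencing. A low score during Enterococcus dominance should not be reported as Lactobacillus recovery.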